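Xylose is the last sugar that engineered yeast consume in wood pulping liquor. Lines evolved there on cheap minerals can tolerate the liquor yet leave xylose untouched, probably because underfed cultures stall before its use is ever rewarded.

Fly larvae flee yeast paste containing Erwinia bacteria when it sits on nutrient agar, but stay when it sits on plain agar. The bacteria probably need fresh nourishment to make their repellent, so the larvae merely look indifferent.

In both, food is visibly present, yet a sparse recipe passes for a missing ability.

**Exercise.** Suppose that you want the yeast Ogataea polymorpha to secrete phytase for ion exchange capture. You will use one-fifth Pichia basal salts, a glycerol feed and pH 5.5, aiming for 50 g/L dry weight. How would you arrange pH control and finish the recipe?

**Solution.** A thinned medium must support heavy growth, and plentiful fuel cannot replace whatever runs out first. Glycerol corresponds to the sugar or paste, and dilute salts to the minerals or plain agar. A capable secretor could be rejected.

The analogies cannot identify the ingredient, but Pichia points to nitrogen. In these salts, even under ammonia control, it can abruptly digest all its product, probably through starvation. Suspect this in Ogataea too. Use ammonia as base, but first add about 5 g/L ammonium chloride. Pilot with and without it, measuring ammonium and saving supernatant for reducing gels every few hours, since daily checks may come too late.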